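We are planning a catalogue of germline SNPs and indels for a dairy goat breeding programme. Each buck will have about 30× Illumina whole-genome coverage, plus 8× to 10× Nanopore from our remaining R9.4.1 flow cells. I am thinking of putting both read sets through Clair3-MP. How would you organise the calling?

Start from Illumina alone. In humans, Clair3-MP at about those depths has roughly triple the error of Illumina-only Clair3. Results differ between labs, and in goats this is a risk to check. Use an animal with independently established genotypes that was excluded from training, and downsample one chromosome to your depths. Call each platform separately, then jointly, scoring SNPs and indels apart. Compute (1 − joint F1)/(1 − best single-platform F1), and move the herd to joint calling only if that is below one for the variants you need.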